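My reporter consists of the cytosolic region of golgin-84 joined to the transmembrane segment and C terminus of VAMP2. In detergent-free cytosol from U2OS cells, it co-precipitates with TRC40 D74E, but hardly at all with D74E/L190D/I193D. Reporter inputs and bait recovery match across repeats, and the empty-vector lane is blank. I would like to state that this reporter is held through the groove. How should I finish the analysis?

Go ahead with the standard comparison. The aspartate mutant can mislead when a client has a central transmembrane histidine, as native golgin-84 does, because such clients can remain bound and need testing against the lysine version. Your reporter carries the VAMP2 segment, which has no histidine, and its binding falls as expected. Divide reporter signal by bait signal in each repeat and plot the triple mutant relative to D74E. The consistent loss supports ordinary groove binding, and you need no further mutant for that claim.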